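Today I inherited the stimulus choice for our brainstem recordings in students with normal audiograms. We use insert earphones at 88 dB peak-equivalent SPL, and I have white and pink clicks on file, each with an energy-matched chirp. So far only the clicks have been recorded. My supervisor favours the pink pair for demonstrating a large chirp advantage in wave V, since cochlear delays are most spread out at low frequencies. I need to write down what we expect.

Her argument counts only realignment. At this level, low frequencies also drive the base, and a chirp probably separates that drive from the local high-frequency drive, shrinking basal responses. Pink weighting deepens the loss without raising the percentage apical gain, so I expect more benefit from white, even for wave V. Shifting our click recordings cannot reveal this. Because the evidence is limited, I will record all four stimuli with highpass masking, subtract successive responses into bands, align them, and calculate 100 × (chirp − click)/click from each band's amplitudes, looking for negative basal values.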